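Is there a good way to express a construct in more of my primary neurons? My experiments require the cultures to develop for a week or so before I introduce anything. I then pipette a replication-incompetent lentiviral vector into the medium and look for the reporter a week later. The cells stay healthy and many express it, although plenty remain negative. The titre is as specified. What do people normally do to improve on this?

Put hyaluronidase in with the vector. As neurons mature, they surround themselves with hyaluronan, which seems to keep particles away from otherwise receptive cells. Extra vector does not remove this coating, and Polybrene can damage neurons.

Make a same-day solution of the bovine testicular enzyme at 90 U/mL in complete medium. For a 450 µL well, retain 300 µL of conditioned medium less your vector volume, add 150 µL of warmed solution, and follow with vector. Rock the plate and leave the mixture on for 48 hours or longer before returning to twice-weekly one-third feeds. After a week, score reporter expression among NeuN-positive cells.

The resulting 30 U/mL should reach more neurons without noticeably increasing death, whereas ten times as much kills most cells. Support comes from few replicates in cultures 5–12 days old, so try 0, 10 and 30 U/mL side by side, with propidium iodide and Hoechst to assess survival. Make sure digestion leaves your readout unchanged, and avoid it when perineuronal nets must be preserved.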